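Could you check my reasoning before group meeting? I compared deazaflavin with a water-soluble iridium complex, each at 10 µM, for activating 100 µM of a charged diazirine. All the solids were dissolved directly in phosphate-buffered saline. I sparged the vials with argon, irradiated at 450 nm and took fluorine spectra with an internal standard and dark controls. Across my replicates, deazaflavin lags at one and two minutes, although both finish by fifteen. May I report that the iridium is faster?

A hasty summary based on the final time point would call this a tie, because complete conversion hides differences in speed. Your early points carry the answer, and your reading of them is right.

Deazaflavin can look unfairly slow in a DMSO-rich solvent, where light drives it to make dimethyl sulfone and it degrades sooner. You dissolved everything directly in buffer, so there is no DMSO to cause that. You have no reason to change solvent or repeat the comparison.

Work up the spectra as usual. For each, divide the diazirine integral by the standard integral to get R, and take R₀ from the matching dark control. Plot percentage conversion, 100 × (1 − R/R₀), against time, showing the individual replicates. Provided the early gap exceeds their scatter, report that the iridium complex activates this diazirine faster in degassed buffer at this loading and with this lamp.

Keep the claim to probe activation. Saying which catalyst labels protein better would take a labelling experiment in aerated buffer.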